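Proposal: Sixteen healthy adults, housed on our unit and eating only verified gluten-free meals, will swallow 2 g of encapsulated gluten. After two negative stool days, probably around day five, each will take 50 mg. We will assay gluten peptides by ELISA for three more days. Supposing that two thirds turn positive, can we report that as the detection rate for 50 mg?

Review: Stray dietary gluten is the obvious concern, but residence and verified meals deal with it. I am more troubled that a gap in the signal is taken for its end. When something leaves the body intermittently, its late portions get credited to whatever was given next. Here, remnants of the 2 g would make the assay look better at detecting 50 mg than it is.

After gram doses, stool peptides can return following several negative days, a week or more after ingestion, possibly through gut retention or uneven distribution in stool. Their concentrations resemble those from a fresh small dose. Your positives would fall within both provisional windows, 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g, and would be "indeterminate, possible carryover".

Reverse the order. Begin with a gluten-free run-in ending in negative stools (two weeks is cautious, though untested), give 50 mg, and allow about four days before the 2 g.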